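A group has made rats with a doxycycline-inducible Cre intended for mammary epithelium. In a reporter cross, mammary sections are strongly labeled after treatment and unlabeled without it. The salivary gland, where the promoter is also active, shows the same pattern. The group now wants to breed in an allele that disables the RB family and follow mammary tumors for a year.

**1. Do these sections establish drug control throughout the rat?**

No. Cre can leak outside the promoter's expected tissues. Untreated Pax8rtTA;TetOCre mice have clean oviducts but recombine in thymic epithelium, where RB family inactivation causes fatal overgrowth.

**2. What else should be collected?**

Collect organs the mutation could harm, including thymus, especially from untreated rats. Score the labeled fraction of keratin-positive thymic cells. Whether these rats leak is unknown.

**3. What if the thymus is labeled but normally sized?**

Reporters show only recombination. Pilot the cancer genotype with and without doxycycline for the full year.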